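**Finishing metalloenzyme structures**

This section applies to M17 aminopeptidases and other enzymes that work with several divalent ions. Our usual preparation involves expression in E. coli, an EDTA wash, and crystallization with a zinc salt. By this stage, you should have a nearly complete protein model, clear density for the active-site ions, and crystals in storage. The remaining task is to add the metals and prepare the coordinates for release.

1. Leave the element undecided, because host manganese can occupy both sites even after EDTA and added zinc. Its prevalence is unknown, and good refinement or anomalous peaks near 1 Å cannot exclude it.

2. Back-soak to remove free metal, then record X-ray fluorescence. Manganese appears at 5.90 keV and zinc at 8.64 keV.

3. Above all, collect at both 0.98 and 1.305 Å from one crystal, preserving Friedel differences. Crossing the zinc edge tests each site individually.

4. Make anomalous difference maps with refined phases and matching resolution limits. Calibrate against visible sulfurs, because noise varies between datasets.

5. Calculate peak(1.305 Å)/peak(0.98 Å). Peaks follow f″, giving roughly 0.2 for zinc and 1.6 for manganese, with mixtures falling between.

6. Match rising peaks to the spectrum, since iron, cobalt, nickel and copper rise too. If several are present, bracket further edges, including manganese's at 1.896 Å.

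7. Refine the supported element, using 2.15–2.2 Å for Mn–O or 2.0–2.1 Å for Zn–O. Check B-factors, residual density and individual occupancies, because chelators such as citrate can deplete sites.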